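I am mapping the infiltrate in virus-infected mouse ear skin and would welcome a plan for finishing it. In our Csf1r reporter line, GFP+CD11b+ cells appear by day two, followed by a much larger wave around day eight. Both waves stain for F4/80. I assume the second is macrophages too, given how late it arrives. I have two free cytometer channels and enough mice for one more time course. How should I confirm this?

Most people would add CD68 and inspect a cytospin. Both could agree with you and still mislead, because Ly6G+ cells in infected skin can be CD68+ and mononuclear as well as GFP+ and F4/80+. Lateness does not help either, since these cells can overtake monocytes after about a week.

Spend your two channels on Ly6G and Ly6C. Order 1A8 for Ly6G, as RB6-8C5 sees both molecules. Harvest on days two, five, eight and eleven. Gate CD11b+ singlets, keeping B, T and NK cells out, and plot Ly6C against Ly6G before looking at GFP or F4/80.

At each time, subtract the Ly6G+ percentage from 100 to get the largest possible monocyte/macrophage share. Call the second wave predominantly monocytes/macrophages only if most of it is Ly6G−. If you can obtain separate CX3CR1-GFP animals, a negative Ly6G+ population would argue against monocyte descent.

Describe any such cells as Ly6C+Ly6G+ without assuming they are classical neutrophils. Their behaviour is well described in only one model, so let your own time course settle their abundance.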